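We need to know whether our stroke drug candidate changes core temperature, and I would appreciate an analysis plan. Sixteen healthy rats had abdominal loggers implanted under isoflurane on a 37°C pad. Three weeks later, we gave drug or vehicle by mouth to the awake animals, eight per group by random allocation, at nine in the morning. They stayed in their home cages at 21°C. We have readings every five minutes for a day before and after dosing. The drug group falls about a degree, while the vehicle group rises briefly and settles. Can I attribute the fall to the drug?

Yes, provided the ordinary comparison with vehicle supports it. A fall needs a different reading when rats have just come off a surgical pad into a cool room. Thermoregulation can remain impaired after isoflurane, so even controls may lose 2–3°C in the first hour. Your rats were dosed awake, three weeks after their anesthetic, so that cause is absent. A healthy rat maintains its temperature at 21°C, and you can analyze the data as they stand.

1. Plot every animal's trace, aligned to the time of dosing. Look for gaps or impossible readings, and apply the same exclusion rules to both groups.
2. Calculate each rat's baseline from the matching clock hours on the previous day. This allows for the daily temperature rhythm.
3. Choose the main window from the drug's expected duration of action, such as the first four hours. Avoid choosing it by where the curves separate most.
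4. For each rat, subtract its baseline mean from its mean over that window. This gives one value per animal, since successive readings are not independent.
5. Compare these changes between groups with Welch's t test. Report the drug mean minus the vehicle mean, with its 95% confidence interval.
6. Describe the response using each rat's minimum, time to minimum and time to return to baseline. Show absolute temperatures as well as changes.
7. Keep the brief rise in the vehicle group in the analysis. It is consistent with handling, which both groups experienced, and the comparison accounts for it.

If the interval lies below zero, conclude that this dose lowers core temperature in awake, healthy rats at 21°C. You do not need to repeat the experiment with heated cages or subtract any allowance for the implantation surgery.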